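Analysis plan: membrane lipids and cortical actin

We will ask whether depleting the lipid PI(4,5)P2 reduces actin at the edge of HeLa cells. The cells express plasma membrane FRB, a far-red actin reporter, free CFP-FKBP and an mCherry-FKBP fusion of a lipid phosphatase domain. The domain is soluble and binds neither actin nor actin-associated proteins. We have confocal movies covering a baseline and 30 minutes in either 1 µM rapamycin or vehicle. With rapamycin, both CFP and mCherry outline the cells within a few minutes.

We will analyze these movies as a standard recruitment experiment. Rapamycin alone can fail when actin holds a fusion away from its anchor, as appears to happen with full-length DAAM1. Such a protein needs a brief latrunculin A pulse alongside rapamycin to release it. Our domain is soluble and arrives together with free FKBP, so there is nothing to release. Depolymerization would only dismantle the cortex we want to measure.

1. Include cells that express all four constructs and stay in focus. Apply these criteria before looking at the actin response.
2. Subtract background in each channel and outline each cell in every frame. Define the outer 1 µm as membrane and the remaining area, excluding the nucleus, as cytoplasm.
3. Divide mean membrane intensity by mean cytoplasmic intensity for the fusion, free FKBP and actin at every time point.
4. Normalize each trace to its own baseline mean, and align the traces to the moment of addition.
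5. Use the fusion trace to establish when recruitment occurs. An actin response caused by recruitment should accompany or follow that rise.
6. Plot membrane and cytoplasmic actin separately, because a cytoplasmic change alone can move the ratio.
7. Process the vehicle movies identically to reveal bleaching, drift and effects of adding liquid. Compare the change from baseline between treatments, treating independently prepared cultures as the replicates.

A loss of edge actin that follows recruitment and exceeds any change with vehicle will support the hypothesis. Attributing that loss to lipid depletion will also require a PI(4,5)P2 sensor and a catalytically inactive fusion. If actin stays unchanged, we will report that the domain reached the membrane without a detectable actin response during the recording. The existing rapamycin treatment is suitable for either outcome.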